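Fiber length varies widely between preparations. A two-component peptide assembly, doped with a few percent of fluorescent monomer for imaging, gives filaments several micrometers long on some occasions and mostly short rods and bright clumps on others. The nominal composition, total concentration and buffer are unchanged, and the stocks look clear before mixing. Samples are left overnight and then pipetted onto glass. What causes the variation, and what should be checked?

The likeliest cause is variable nucleation, set by the state of the stocks and how they are mixed. Clear stocks can still contain small aggregates. A few seeds give long filaments, whereas many seeds, or a local concentration spike during mixing, give short rods and clumps that persist overnight.

The causes worth checking, in order, are these:

- Stock history and mixing may differ. Dissolve both peptides and the labeled monomer together in a disaggregating solvent such as HFIP, dry single-use aliquots thoroughly, and rehydrate with a fixed volume, temperature and mixing time.
- The final pH may vary, because residual TFA can overwhelm a dilute buffer. Measure it in good and bad samples, and adjust it if they differ by more than about 0.2 units.
- The labeled monomer may be aggregating, particularly if the clumps are far brighter than the filaments. Reduce it to 0.5 to 1 mol% or use a more soluble dye.
- Transfer may be breaking filaments, and drying can clump them. Use wide-bore tips, avoid vortexing after assembly, and image wet on consistently cleaned glass after a fixed settling time.

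The quickest way to separate these is to make three slides from each of a good and a bad preparation, two with gentle transfer and one after vigorous pipetting. If gentle duplicates disagree, or pipetting turns the good sample into a bad one, handling is responsible. If the difference follows the tube, check its pH, then assemble fresh and old stocks side by side, including a low-dye sample. DLS on the stocks can reveal aggregates that the eye misses.

If variation persists, try heating to 70 to 80 °C for 30 minutes and cooling over several hours, provided the peptides tolerate it. Failing that, add 1 to 5% sonicated fibers to fresh monomer to control nucleation. Compare lengths for about 100 filaments in each of three preparations before settling on the protocol.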